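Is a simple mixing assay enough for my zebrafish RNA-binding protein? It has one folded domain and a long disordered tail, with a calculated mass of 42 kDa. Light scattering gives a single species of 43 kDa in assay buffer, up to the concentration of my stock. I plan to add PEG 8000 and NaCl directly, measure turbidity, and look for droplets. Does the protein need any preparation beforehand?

Your plan is fine as it stands. Extra preparation matters when a protein purifies as stable rings, barrels or filaments. Those assemblies can hide flexible regions and clump under crowding, so one first dissociates them with just enough urea. Your measured mass matches a single chain, which means that the subunits are already free. Urea would have nothing to take apart and could weaken the condensation you want to see.

Add the crowder and salt directly. A reasonable start is 10% PEG and 100 mM NaCl across a range of protein concentrations, with a protein-only sample and a protein-free blank. Measure turbidity at 350 nm after five minutes at room temperature, then inspect the samples at fifteen. You need the images because both precipitates and droplets make a solution cloudy.

If you find spheres, vary the salt and test for fusion or recovery after bleaching. If you find irregular aggregates, report aggregation under those conditions. Neither outcome settles what the protein does in the fish.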